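Dear colleague,

Seeing equal survival with a disease protein and its normal variant, a hasty reader would call both harmless. But cells with poor protein quality control can die from either, probably from the burden of expression. Dividing one by the other conceals the damage.

Likewise, a psychologist may underrate how detached mirror gazing makes people feel, because the comparison activity, watching a nature film alone in a dim room, also detaches them. Each control does part of the treatment's work. That brings me to your project.

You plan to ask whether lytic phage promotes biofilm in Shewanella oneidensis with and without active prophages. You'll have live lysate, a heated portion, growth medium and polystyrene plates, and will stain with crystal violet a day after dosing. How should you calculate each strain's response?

The heated portion will tempt you, just as the normal protein and the quiet film tempt others. If it promotes biofilm too, dividing by it could make a responsive strain look indifferent, or an indifferent one look inhibited.

Heat-inactivated stock can in fact increase biofilm in both kinds of host. We don't know why, and other groups' experience is mixed, so please check each strain. Give wells 10 µL of live stock, matching heated stock or plain medium. Divide the blank-corrected means by that strain's medium value, and show me the heated stock's effect separately, beside the live one.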